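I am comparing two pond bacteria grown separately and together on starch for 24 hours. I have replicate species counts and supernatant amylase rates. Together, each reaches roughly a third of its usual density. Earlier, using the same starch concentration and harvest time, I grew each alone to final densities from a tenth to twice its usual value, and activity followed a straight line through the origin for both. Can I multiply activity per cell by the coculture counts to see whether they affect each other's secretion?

Yes, you can. That calculation misleads when accumulated enzyme levels off with density, because activity per cell then changes with population size even without a partner. Your earlier series shows that both strains give proportional activity under the relevant conditions, and it covers both their separate and their shared densities. A single per-cell value therefore describes each strain.

1. Keep all activities as initial rates per milliliter of supernatant, with the medium blank subtracted. Fractions of starch degraded cannot be added.

2. Combine equal volumes of the two monoculture supernatants and assay the blend. It should give the average of their rates, since each has been diluted by half. If the enzymes assist or destroy one another, an additive prediction will not hold.

3. Find each strain's activity per cell, a, by dividing its monoculture rate by its cells per milliliter. The slope of your earlier line estimates the same quantity.

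4. For each coculture replicate, calculate P = a₁n₁ + a₂n₂, where n₁ and n₂ are the densities in that flask.

5. Add the two monoculture rates to obtain S. The difference P − S is the effect of the smaller populations. Since both strains fall to about a third, expect P to be about a third of S.

6. Subtract P from the observed coculture rate O. Carry the uncertainty in rates and counts through the calculation, for example by resampling independent cultures.

7. Report P − S and O − P together, because reduced growth and increased secretion can partly cancel.

If the interval for O − P includes zero, population changes are enough to explain your measurements. A clear departure is an apparent change in secretion, although calling it regulation would take further evidence. You need no additional density series for this experiment.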